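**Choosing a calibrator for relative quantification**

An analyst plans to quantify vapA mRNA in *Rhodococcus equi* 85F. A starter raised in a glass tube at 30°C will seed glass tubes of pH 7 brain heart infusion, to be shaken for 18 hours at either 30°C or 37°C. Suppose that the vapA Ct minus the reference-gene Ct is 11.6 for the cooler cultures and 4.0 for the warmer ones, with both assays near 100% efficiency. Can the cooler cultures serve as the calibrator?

They can. A calibrator intended to represent the off state must come from conditions that leave the gene off, and these conditions do.

There would be reason to hesitate if the bacteria were grown in untested disposable plastic. Some such tubes induce vapA despite a temperature of 30°C. With strongly inducing polypropylene, the transcript stands about 70 times higher than in glass, and most of the apparent temperature response disappears. This is why a plastic lot must be compared with glass before it is trusted for a baseline.

Here, both the starter and the experimental cultures grow in glass. There is no plastic culture tube to qualify and no correction to apply, so the standard calculation holds:

ΔΔCt = ΔCt(37°C) − ΔCt(30°C) = 4.0 − 11.6 = −7.6.

Relative expression is 2^(−ΔΔCt), which gives 2^7.6, or about 194. That agrees with the roughly 200-fold difference expected between these temperatures in glass. The analyst should name the vessel in the methods, set the 30°C value to 1, and report the increase as calculated.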